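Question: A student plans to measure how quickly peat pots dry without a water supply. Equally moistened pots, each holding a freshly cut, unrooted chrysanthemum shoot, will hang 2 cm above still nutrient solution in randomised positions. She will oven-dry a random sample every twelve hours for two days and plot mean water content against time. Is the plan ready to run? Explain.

Model answer: Uneven airflow along the bench might seem troublesome, but randomisation keeps it from biasing the curve.

The real issue is whether material hanging so near a liquid is cut off from it. Wet fibres spanning a short distance can cling together and carry water up the spaces between them. Under established chrysanthemums, three bundled roots can hold suspended peat above 70% water by volume, so that it never dries as expected.

This requires roots reaching the solution. Fresh, unrooted cuttings cannot produce them in two days, so no pot has a wick. The plan is ready. She should sample as proposed and plot the means, taking percent water as 100 × grams lost / pot volume in cubic centimetres.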